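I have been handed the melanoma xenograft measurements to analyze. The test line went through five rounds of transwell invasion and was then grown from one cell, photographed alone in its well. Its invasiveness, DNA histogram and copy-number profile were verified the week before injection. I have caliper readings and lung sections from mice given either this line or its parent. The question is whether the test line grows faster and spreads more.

Can I credit these tumors to the cells we meant to test? That becomes doubtful when a selected population is expanded in bulk. Parental-like cells come through the selection, persist while the culture still scores as invasive, and can take over in the mouse. With such a pool, I would need a distinguishing marker and its share in both the inoculum and each lesion.

This line, though, came from a single cell after selection ended, and it was verified just before use. No leftover parental population could have come along. Tracking subpopulations would add little, so I will do the ordinary comparison.

I will calculate volume as length × width² / 2 and compare the slopes of log volume over time, allowing for repeated readings from each mouse. For the lungs, I will score coded sections and compare metastatic burden per animal, taking primary tumor size and time since injection into account.

I can attribute any difference to this clone. Whether invasiveness itself causes that difference is a further question, since a clone carries other peculiarities too.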